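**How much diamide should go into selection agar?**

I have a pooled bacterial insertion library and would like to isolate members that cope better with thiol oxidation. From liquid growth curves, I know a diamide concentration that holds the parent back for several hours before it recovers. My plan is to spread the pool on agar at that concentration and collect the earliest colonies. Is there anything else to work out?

**Best answer:** Find the agar dose separately, because yours could leave every plate blank. Liquid cultures probably recover by using up diamide together, whereas diffusion keeps replenishing it around an isolated cell.

Try fresh plates at 0, 0.025, 0.05, 0.1, 0.15 and 0.2 times your liquid dose, with your actual pretreatment, antibiotic and inoculum. Keep the concentration that gives distinct colonies without satellites at 40 hours. Even a twofold error can spoil selection. This range comes from heat-shocked Bacillus subtilis and may not transfer, so shift it if your pilot misses.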